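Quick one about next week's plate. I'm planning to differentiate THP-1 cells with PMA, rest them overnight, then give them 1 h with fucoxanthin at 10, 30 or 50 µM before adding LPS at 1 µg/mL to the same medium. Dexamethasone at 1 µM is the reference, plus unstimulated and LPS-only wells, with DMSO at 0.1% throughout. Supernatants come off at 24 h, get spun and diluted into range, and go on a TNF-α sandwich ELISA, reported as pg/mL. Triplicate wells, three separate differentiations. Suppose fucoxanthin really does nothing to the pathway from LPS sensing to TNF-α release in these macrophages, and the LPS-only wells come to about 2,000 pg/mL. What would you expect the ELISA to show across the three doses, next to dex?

The detail that catches my eye is 50 µM fucoxanthin staying on the cells for 25 hours. Tens of micromolar can slow growth and trigger apoptosis in dividing leukaemia lines, and since you're reporting pg/mL, fewer secreting cells could look like inhibition.

For that to lower your reading much, though, a good share of the cells would have to fail before they had made their TNF-α. With 1 µg/mL LPS, most of it is released in roughly the first four to eight hours, and the 24 h supernatant largely reflects that early burst. A cell that dies overnight has already contributed. Fucoxanthin's effects on survival generally develop over a day or more, and PMA-differentiated THP-1 cells have largely stopped dividing, so growth inhibition won't open up a difference in cell number. They also tend to resist apoptosis better than undifferentiated cells. It would take substantial killing within the first few hours to mimic a convincing inhibition, and I think that's unlikely here.

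So I'd expect an essentially flat result, with 10, 30 and 50 µM all near 2,000 pg/mL, within ordinary scatter of roughly 10 to 20%. Any dip at the top dose should be small. DMSO is matched throughout, so it won't separate the groups. Absolute values may move quite a bit between your three differentiations, but within each one the fucoxanthin wells should track the LPS-only wells.

Dex should sit clearly lower. As a rough estimate, I'd expect a 40 to 70% reduction, or about 600 to 1,200 pg/mL, while the unstimulated wells should read in the tens to low hundreds, depending on how well they settle after PMA. On the graph, that gives you four bars of about the same height, with dex the only treatment that pulls TNF-α clearly down.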